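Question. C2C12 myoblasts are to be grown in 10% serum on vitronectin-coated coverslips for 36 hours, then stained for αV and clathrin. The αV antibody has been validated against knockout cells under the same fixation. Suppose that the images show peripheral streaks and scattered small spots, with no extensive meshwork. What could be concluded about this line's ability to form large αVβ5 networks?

Model answer. A failed antibody is the obvious suspect, but the validation answers that. The weakness is that an ability is being judged from one early look under conditions that merely seem favourable. Absence is informative only where the thing sought would normally have appeared, and supplying a binding partner doesn't establish that.

Although vitronectin binds αVβ5, large networks take about ten days to develop on it. Fully capable cells would give these images at 36 hours, so calling the line incapable would be unjustified.

A fair test uses fibrillar collagen I, on which serum-grown C2C12 form networks in one to three days by an unresolved mechanism. Spread cold, neutralized collagen very thinly, polymerize it for 30 minutes at 37 °C, and fix 48–72 hours after seeding. Look for interconnected structures with αV and stonin1 but no paxillin. Score clathrin plaques separately, because most of a network is clathrin-free.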